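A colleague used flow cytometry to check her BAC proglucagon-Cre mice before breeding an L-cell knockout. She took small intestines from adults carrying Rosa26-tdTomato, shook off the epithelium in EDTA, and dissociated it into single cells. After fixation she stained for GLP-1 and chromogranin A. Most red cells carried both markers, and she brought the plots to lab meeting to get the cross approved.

Checking endocrine markers in isolated epithelium is customary, but it overstates specificity because the villus cores get thrown away. This driver also recombines in hormone-negative mesenchymal cells there. They appear after birth and can apparently cause a knockout phenotype, although that evidence concerns only a tumour suppressor.

She should digest the remaining tissue too and give the lamina propria equal standing in the analysis. Both fractions need staining for GLP-1, vimentin and α-smooth muscle actin, since either mesenchymal marker alone misses some labelled cells. Adding HuC/D or CD45 would not identify them. Some L cells express vimentin, so she should confirm in sections that the red, hormone-negative cells are spindle-shaped and lie beneath the epithelium.

Specificity is the number of red GLP-1-positive cells divided by all red cells, stroma included. Sections give the safer count, because digestion recovers cell types unequally. If the stroma is labelled, she should test that fraction for target expression and recombination. A gene expressed in both compartments calls for confirmation with an epithelium-restricted driver.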